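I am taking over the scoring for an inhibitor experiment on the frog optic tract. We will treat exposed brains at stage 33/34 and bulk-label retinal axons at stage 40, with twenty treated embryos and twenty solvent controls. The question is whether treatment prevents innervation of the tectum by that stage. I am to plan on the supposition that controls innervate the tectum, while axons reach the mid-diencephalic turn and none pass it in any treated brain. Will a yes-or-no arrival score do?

I should think about when that score misleads. It fails when many axons stop at the turn but some continue to the tectum. Those few earn the brain a yes, and if none stray, it passes for misrouting as well. The tract may be only half as wide past the turn and still go down as normal. That is why I would divide the greatest width beyond the turn by the width at the turn before calling a treated tract unaffected.

Here, though, no axons pass the turn in any treated brain. Every treated brain gets a no, and the controls get a yes. Arrival already detects the defect. The width beyond the turn would be zero throughout the treated group, so the ratio would repeat the same answer.

My procedure can therefore be the ordinary one. First, I will use pilot controls to settle where the tectum begins and what counts as a good fill, so that poor labeling is not mistaken for absent axons. Second, I will have someone code the lateral images. Third, I will score each well-filled brain for arrival and misrouting, noting where its axons end. Fourth, I will decode the images and compare the proportions with an innervated tectum, using Fisher's exact test and giving the counts for both groups.

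I also need to keep the wording within the question. A claim of permanent arrest would need a later stage, because slow axons might catch up. A bath treatment also reaches both the axons and the surrounding brain, so I will not assign the effect to either. Neither point prevents an answer about stage 40.

I will use the arrival score and, given that outcome, report that treatment prevents tectal innervation at stage 40, with axons ending at the turn.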